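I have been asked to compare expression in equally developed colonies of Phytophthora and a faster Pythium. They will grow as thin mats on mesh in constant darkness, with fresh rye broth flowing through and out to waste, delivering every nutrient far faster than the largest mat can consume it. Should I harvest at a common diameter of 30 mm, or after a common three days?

Harvests at different hours might suggest a lighting effect, but these colonies will never see light.

I do hesitate over trusting size, because growth can continue while an essential ingredient runs out. In a still dish, mats gain mass even after exhausting their amino acids, so matching diameters can mean comparing two starvation responses. There I would stage by the spent broth. But that problem needs a stock that consumption can draw down, and mine is constantly replaced in excess. Large and small mats will meet essentially fresh medium.

Size is therefore a reasonable guide, whereas equal age would leave the Pythium much further developed. I will measure the colonies regularly and freeze each at 30 mm.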